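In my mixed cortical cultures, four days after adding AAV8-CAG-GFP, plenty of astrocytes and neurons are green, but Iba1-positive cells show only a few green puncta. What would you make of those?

They're most likely engulfed material from green neighbors, or lysosomal autofluorescence. AAV8 transduces microglia poorly, and true expression of untagged GFP should fill the cytoplasm and nucleus.

1. Image a culture without virus at identical settings. Similar puncta, especially ones visible in several channels, indicate autofluorescence.
2. Stain for CD68 and for GFP, using a far-red secondary for the latter. GFP confined to CD68-positive compartments supports engulfment.
3. Take a confocal z-stack to check that the puncta are inside the microglia, since overlying green neurites can mimic them.

I wouldn't count these cells as transduced. If you're targeting neurons and astrocytes, carry on, as this is the expected pattern. If you need green microglia, use Cx3cr1-GFP mice, or transduce purified microglia with lentivirus and add them back.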